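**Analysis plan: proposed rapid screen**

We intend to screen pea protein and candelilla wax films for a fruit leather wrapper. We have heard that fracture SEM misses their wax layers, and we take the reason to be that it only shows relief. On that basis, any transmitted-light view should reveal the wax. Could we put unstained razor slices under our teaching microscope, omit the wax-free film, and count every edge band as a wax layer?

Bands in an optical section arise from light passing through a cut slice, so they can reflect the cut as well as the composition. These films do look unlayered by fracture SEM and three-layered in stained sections under differential interference contrast (DIC). Relief is only one possible explanation, however, and the optical procedure may itself contribute bands. Dye, preparation, optics and magnification all change between the methods. Even a real bottom layer could be settled protein carrying some wax.

We will therefore reproduce the complete procedure before trimming it. Wax will receive Sudan Red III before emulsification, and a lipid-free control will be cast. With air sides marked, both will be sliced alike for DIC at 200×, followed by a bright-field color check on evenly thick slices. Several areas of each face will be compared by SEM for supporting texture, namely porous patches above at 1000× and irregular particles below at 2500×.

Bands no redder than the core, especially those also in the control, will suggest protein or an edge effect. We will reject the shortcut and count only redder bands as probable wax enrichment.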